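A microbiologist would naturally assume that uncoated plastic supplies the background for a light-activated disinfectant coating. Yet rough bare plastic removes many bacteria, probably by adhesion, while the coated surface removes few in the dark. Subtracting it undervalues the coating.

Neuroscientists likewise compare painful injections with saline when tagging active mouse neurons. If tagging starts early, handling and puncture label cells in the controls, blurring the distinction. In each field, a baseline that produces signal makes something real look slight.

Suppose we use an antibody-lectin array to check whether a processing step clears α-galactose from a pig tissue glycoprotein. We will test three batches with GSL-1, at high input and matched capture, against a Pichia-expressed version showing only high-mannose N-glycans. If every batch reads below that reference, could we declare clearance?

Match the parts:

- The yeast protein is the presumed blank, like bare plastic or saline.
- Its GSL-1 binding would be the unwanted signal, like adhesion or the needle response.
- Remaining α-galactose is what gets overlooked, like killing or pain-specific activity.

We could therefore pass batches that still carry the sugar. High-mannose yeast protein can bind GSL-1, ECL and EEL, and at high input can outscore a galactosylated form with GSL-1. The mechanism, possibly mannose cross-reactivity, is unsettled. Laboratories get differing results, so check the reference against buffer-only spots.

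Delayed tagging rescues the mouse experiment, but this binding is no passing response, so we need another baseline. Digest part of each batch with α-galactosidase plus α-N-acetylgalactosaminidase, verify removal independently, and recheck capture. If mock-digested material exceeds the digested mean by three standard deviations, ligand probably remains. Confirm its identity by mass spectrometry.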